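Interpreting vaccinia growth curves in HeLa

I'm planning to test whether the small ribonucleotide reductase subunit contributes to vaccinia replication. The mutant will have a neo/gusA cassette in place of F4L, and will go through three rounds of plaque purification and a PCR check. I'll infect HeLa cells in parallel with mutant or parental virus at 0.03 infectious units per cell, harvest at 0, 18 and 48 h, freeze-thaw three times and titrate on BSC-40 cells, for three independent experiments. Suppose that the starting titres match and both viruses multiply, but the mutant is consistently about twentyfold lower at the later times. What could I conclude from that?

The mutant both lacks F4L and carries a cassette, so the first thing to weigh is whether the insertion, or a change picked up during isolation, could cause the defect. It would have to cost the virus about twentyfold in yield by itself.

That is unlikely here. Vaccinia genes generally have their own short promoters and are not spliced, so a replacement confined to F4L has limited scope to disable its neighbours. Those neighbours, F3L and F5L, are also dispensable for replication in culture, so modest changes in their expression would be a poor explanation for a loss this large. The neo and gusA markers are routinely carried with little effect on growth. Plaque purification and PCR establish a clonal virus with the intended replacement, and although they do not exclude a distant mutation, a chance one of this severity is uncommon. By contrast, losing a ribonucleotide reductase subunit offers a direct explanation, since the virus needs a large supply of deoxynucleotides to copy its DNA in the cytoplasm.

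Matching starting titres rule out unequal input, and a twentyfold gap across three independent experiments is far beyond ordinary titration scatter of roughly twofold. At 0.03 infectious units per cell, only about 3% of cells are infected initially, so the curves reflect both virus production and subsequent spread, particularly by 48 h.

You can reasonably conclude that F4 contributes substantially to vaccinia replication in HeLa cells, with its loss reducing yield about twentyfold under these conditions. Restoring F4L would be the conventional formal confirmation, and should restore growth. Because the mutant still multiplies, F4 is needed for efficient replication in these cells but is not essential.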